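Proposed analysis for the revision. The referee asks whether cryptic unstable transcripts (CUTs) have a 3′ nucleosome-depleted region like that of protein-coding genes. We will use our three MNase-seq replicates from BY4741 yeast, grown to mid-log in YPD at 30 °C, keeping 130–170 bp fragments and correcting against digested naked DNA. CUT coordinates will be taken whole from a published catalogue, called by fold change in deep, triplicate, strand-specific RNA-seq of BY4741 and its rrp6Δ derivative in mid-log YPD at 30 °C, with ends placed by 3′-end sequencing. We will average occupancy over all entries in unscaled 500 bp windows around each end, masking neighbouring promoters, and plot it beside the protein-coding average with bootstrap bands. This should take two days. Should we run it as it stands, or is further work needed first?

MNase-seq reports DNA that survives digestion at the selected length, so a trough can reflect easily cut sequence as well as missing nucleosomes. This matters because the ends of yeast coding genes are AT-rich, whereas CUTs terminate through different signals, and enzyme preference alone could separate the two curves. The naked DNA correction addresses that directly, and both classes are measured in the same libraries. The 130–170 bp selection also keeps most footprints of smaller bound complexes from filling in a real trough.

A genuine trough could also belong to something else. In so compact a genome, a CUT often ends near another gene's promoter, whose depleted region would look like a terminator feature. Those promoters are masked, so the main source of borrowed signal is already removed.

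Conversely, averaging could hide a real trough if many entries were spurious or misaligned. A catalogue from another strain or medium, or with boundaries guessed from fading coverage, would raise that concern. This one comes from deep, replicated, strand-specific data in the same background and conditions, with directly measured ends. Selection by stabilisation in rrp6Δ is the standard definition of a CUT, so taking it whole gives the class the referee asked about. CUTs do terminate over broader zones than most mRNAs, which could soften a narrow feature, but modest scatter should not erase a depleted region around a nucleosome wide. Unscaled windows avoid adding further blur from differing transcript lengths.

The remaining mismatch is that the transcripts were detected in a mutant while the chromatin is wild type. Rrp6 acts chiefly by degrading RNA that has already been made, so its deletion reveals transcription that also occurs in BY4741. Shifts in termination at some loci are possible, but nothing stated suggests a displacement large enough to overturn the class average, and wild-type chromatin is the relevant material.

The analysis should be run as it stands, with no further work first. Confidence is high that it will give an interpretable answer to the referee, whichever shape the CUT profile takes.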